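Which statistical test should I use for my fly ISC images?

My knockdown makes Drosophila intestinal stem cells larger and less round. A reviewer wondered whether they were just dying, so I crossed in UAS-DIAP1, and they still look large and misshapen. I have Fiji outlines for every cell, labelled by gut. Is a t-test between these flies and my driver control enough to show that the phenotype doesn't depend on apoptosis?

No test on that pair can show it. What you most need is flies with DIAP1 and no knockdown, because DIAP1 alone can make ISCs larger. Large ISCs also tend to have wavier outlines in any background, so your added transgene might account for both observations.

Collect all four genotypes at one age: driver control, DIAP1, knockdown and the combination. Check that DIAP1 is doing its job, such as by preserving ISCs that the knockdown would remove.

In Fiji, get area, aspect ratio (major/minor axis) and circularity, also called form factor (4π × area/perimeter²). Both stretching and waviness reduce circularity, so keep aspect ratio beside it.

Look at the area histograms before anything else. If DIAP1 shifts them upward, your combination has to shift further to support your claim about size. If those two look alike, you can't tell either way.

Now make a circularity-versus-area scatterplot for each genotype, with Spearman's correlation. If there's no relationship, or the histograms all match, use every cell. Otherwise, choose a span of areas that all groups reach and make sure none bunches at one end. List the cell numbers, because you may find few big control cells. Don't just subtract the DIAP1 average, as shape may depend more strongly on size under knockdown.

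Take one median per gut from the retained cells and do two Mann–Whitney tests. Combination versus DIAP1 asks whether the defect persists, and combination versus knockdown asks whether it is rescued. You could also fit `form_factor ~ knockdown * DIAP1 * log(area) + (1|gut)` and contrast groups where their areas overlap. Try several cutoffs, and give the reviewer the unfiltered comparison as well, since your knockdown may really enlarge cells.

If, size for size, both knockdown groups are similarly misshapen and worse than DIAP1 alone, you can say apoptosis is unlikely to be the main explanation. You haven't ruled out other ways of dying.

The evidence behind this warning is slim and doesn't cover other inhibitors, tissues or convolution measures, so let your own histograms and scatterplots guide you.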